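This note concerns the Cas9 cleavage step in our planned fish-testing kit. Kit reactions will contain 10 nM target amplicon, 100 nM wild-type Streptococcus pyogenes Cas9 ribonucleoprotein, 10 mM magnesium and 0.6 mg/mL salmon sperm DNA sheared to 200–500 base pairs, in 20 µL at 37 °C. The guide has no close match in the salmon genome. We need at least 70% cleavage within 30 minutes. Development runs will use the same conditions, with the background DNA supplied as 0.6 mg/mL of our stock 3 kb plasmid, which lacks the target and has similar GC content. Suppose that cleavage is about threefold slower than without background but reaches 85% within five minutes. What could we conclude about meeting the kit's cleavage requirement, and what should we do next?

Reaching 85% in five minutes against a requirement of 70% in thirty looks comfortable, but that margin transfers only if plasmid and salmon DNA inhibit similarly. Magnesium, temperature and DNA mass are matched, and similar GC content implies roughly similar numbers of PAMs. The lack of a close genomic match makes competing cleavage unlikely.

However, Cas9 also pauses at PAMs followed by just a few matching seed bases. At 650 g/mol per base pair, 0.6 g/L gives 0.6/650, or about 920 µM base pairs. With roughly one PAM per eight base pairs, five-base seed matches amount to 920/(8 × 1,024), or about 0.11 µM, comparable to the enzyme. Salmon DNA will contain these and rarer, longer matches. The plasmid would average only 3,000/(8 × 1,024), or about 0.4 such sites, so it could have none.

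The physical forms also differ. Fragments near 350 base pairs provide 3,000/350, or about nine times as many molecules, all with ends that a circular plasmid lacks. Sheared salmon preparations may also contain single-stranded DNA, which could engage the guide without a PAM. Plasmid supercoiling could work the other way by favoring partial unwinding, but these effects need not cancel.

Could the spare time absorb the difference? It would cover a simple further slowdown of at least 30/5, or sixfold, but the plasmid result sets no limit on inhibition by competitors it lacks. Lasting sequestration could also produce a plateau below 70%.

The result would therefore show that the ribonucleoprotein works, while leaving the kit requirement unverified. A pass seems more likely than not, with only modest confidence. The next step is to measure cleavage at 5, 15 and 30 minutes in the kit's actual salmon DNA preparation, alongside the plasmid, adding ribonucleoprotein in the order intended for the kit.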